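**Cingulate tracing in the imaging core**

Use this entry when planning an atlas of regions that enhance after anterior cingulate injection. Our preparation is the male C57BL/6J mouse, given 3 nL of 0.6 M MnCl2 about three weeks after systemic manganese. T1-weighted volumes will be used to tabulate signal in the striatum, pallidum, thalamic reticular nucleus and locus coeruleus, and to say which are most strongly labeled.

A table made only at 24 h would undersell the reticular nucleus and locus coeruleus. Both enhance by 6 h and then fade while the pallidum is still gaining.

1. Image before injection and at 30 min, 6 h and 24 h, to catch early and late signal. These times work, though they are not proven best.
2. Align and intensity-normalize the scans so that sessions are comparable. Average a 0.3 mm cube per target per side, and divide by its 30 min value.
3. Tabulate both delayed ratios, because rankings can change. They show direction without locating a peak.
4. List enhanced volume separately, because it can persist as intensity drops.
5. Check periventricular signal, which might come from leakage into cerebrospinal fluid. In every unsmoothed scan, compare target, ventricle and lining without known input against pre-injection values. Sample fluid and lining away from the target, and take scatter from a distant non-target region.
6. If only the target exceeds scatter, record leakage as less likely and fading as unexplained. If fluid or lining also rises, enter the route as unresolved.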